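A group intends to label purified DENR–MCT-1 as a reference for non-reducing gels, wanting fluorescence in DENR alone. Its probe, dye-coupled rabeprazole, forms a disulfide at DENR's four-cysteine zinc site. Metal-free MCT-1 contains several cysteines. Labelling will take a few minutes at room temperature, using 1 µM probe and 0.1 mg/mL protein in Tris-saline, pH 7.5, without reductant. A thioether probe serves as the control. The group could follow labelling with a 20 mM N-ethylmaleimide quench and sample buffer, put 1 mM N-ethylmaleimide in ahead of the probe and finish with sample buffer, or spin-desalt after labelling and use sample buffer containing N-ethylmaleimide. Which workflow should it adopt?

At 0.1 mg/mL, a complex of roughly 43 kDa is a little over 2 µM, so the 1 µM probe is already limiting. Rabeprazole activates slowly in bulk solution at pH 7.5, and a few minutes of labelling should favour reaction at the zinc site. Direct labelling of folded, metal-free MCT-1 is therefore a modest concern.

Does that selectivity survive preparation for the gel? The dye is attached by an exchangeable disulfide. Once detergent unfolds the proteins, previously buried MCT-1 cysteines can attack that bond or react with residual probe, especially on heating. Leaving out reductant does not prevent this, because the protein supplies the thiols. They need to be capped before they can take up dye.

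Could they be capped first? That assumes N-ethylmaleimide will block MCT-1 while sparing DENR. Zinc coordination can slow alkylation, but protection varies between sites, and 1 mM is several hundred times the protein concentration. Is waiting any safer? That assumes the adduct is stable in the folded complex. Yet the probe takes one of the cysteines holding the zinc, which could release the others, and any exposed thiol on either subunit could also attack. A quench would merely preserve whatever distribution of dye existed by then, and desalting would leave all the protein thiols behind. Each order thus has a plausible way to fail, and chemical principles do not say which prevails.

The deciding knowledge is empirical and may not extend beyond this complex. DENR can still label well with 1 mM N-ethylmaleimide present, and MCT-1 then picks up little dye. Without the blocker during labelling, a faint, smeared DENR band and a fluorescent partner are real risks. One extra lane with the pretreatment omitted would test this for the group's own protein.

The group should put 1 mM N-ethylmaleimide in ahead of the probe, keeping that step to a few minutes to spare the zinc site. It should then label with 1 µM probe for two to three minutes, finish with non-reducing sample buffer, and run the extra lane alongside.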